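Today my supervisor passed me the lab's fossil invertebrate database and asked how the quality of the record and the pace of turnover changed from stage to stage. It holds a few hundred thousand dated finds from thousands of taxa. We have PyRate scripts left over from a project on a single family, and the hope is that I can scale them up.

Copies of one fossil dataset with redrawn ages contain the same finds, so their preservation histories should be broadly alike. That gives me a test no single chain can supply, since effective sample size (ESS) describes only where a chain has been.

This many taxa will require Gibbs sampling. Combined with -mG, the Gamma model of preservation differences among lineages, it can leave replicates resting steadily at very different rates. Nobody knows how often. So -mG comes out of the scripts, and I will declare that simplification. Gibbs and Metropolis-Hastings should then be practically interchangeable, which I'll verify on the old family.

My settings will be ten replicates, one age draw per collection, records overhanging both interval boundaries, the model favoured by -PPmodeltest, and -pP 1.5 0. Chains get 10 million iterations, less 10% burn-in, and more until all ESS values pass 200.

Then I compare preservation across replicates, stage by stage. If they split, independent chains on identical ages will distinguish dating effects from nonconvergence. Only afterwards do the -ginput times go to LiteRate for sharper turnover rates, starting at 200 million iterations and pooling converged, post-burn-in samples.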